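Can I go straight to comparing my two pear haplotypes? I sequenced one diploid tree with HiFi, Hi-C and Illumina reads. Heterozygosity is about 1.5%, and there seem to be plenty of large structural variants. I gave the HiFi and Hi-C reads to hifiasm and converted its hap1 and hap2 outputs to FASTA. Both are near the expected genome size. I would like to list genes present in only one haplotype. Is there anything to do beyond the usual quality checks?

**Best answer:** The usual checks are all you need before comparing them.

Extra work can be necessary when primary contigs and haplotigs are phased afterwards with FALCON-Phase. That program keeps only each haplotig's aligned span, so ends containing haplotype-specific sequence can be thrown away. The remedy there is to make placement keep whole haplotigs. Your hap1 and hap2 came from hifiasm, which phases directly in the assembly graph. They never went through that placement and mincing step, so there is nothing to patch, however much your haplotypes differ.

You can proceed as follows.

1. Count k-mers in your Illumina reads and run Merqury on both haplotypes together. Read k-mers that are absent from the assembly and occur at half the homozygous depth indicate missing heterozygous sequence. Judge completeness on the pair, since either haplotype alone naturally lacks the other's alleles.

2. Run BUSCO on each haplotype separately, and inspect each for duplicated k-mers. Pear has an ancient genome duplication, so expect some duplicated BUSCO genes. Purge only if read depth and k-mers point to false duplication, and recheck completeness if you do.

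3. Scaffold each haplotype with the Hi-C reads, and inspect the contact maps for misjoins.

4. Annotate both with the same pipeline and evidence, so that differences in procedure do not appear as differences in gene content.

5. Align hap1 and hap2 directly to each other, and list genes within regions found in only one. Search the whole of the other assembly for each candidate, including unplaced contigs.

6. Confirm the remaining candidates with reads. When mapped to the haplotype carrying it, a unique region present on only one homolog should have about half the homozygous depth. Look also for HiFi reads spanning the breakpoints of both alleles. This matters with any assembler, because a contig break can mimic gene loss.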